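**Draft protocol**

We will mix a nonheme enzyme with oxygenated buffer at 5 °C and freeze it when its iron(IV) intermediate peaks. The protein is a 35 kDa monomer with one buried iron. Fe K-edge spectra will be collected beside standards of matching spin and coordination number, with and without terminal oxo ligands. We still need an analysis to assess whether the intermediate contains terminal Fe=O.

**Comments**

Pre-edge area is the customary choice. Any single indicator can mislead when another structure reproduces it, and in diiron sites one does. Unequal oxo bridges can lift a closed core's calculated area roughly fourfold, imitating a terminal oxo, so Fe–Fe distance and Mössbauer equivalence must decide.

That imitation requires a second iron to bridge to. This protein's sole iron is buried, so no such core can form, and the ordinary comparison is appropriate.

1. Normalise all spectra to the edge jump.
2. Subtract backgrounds and integrate the pre-edges consistently.
3. Take an elevated area matching the oxo standards as support for terminal Fe=O.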